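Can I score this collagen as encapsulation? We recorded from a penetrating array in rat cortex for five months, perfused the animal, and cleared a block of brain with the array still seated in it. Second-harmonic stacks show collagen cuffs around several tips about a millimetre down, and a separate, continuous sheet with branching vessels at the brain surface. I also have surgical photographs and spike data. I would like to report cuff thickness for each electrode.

Yes, measure the cuffs and score them as usual. Tip collagen becomes ambiguous when an array has been pulled out, because normal pia can come with it and settle over the tips. That is when you would match its vessels to a pre-implant photograph and consult the recordings.

Your array was never withdrawn. You can see the tips in cortex and the surface membrane in its own place well above them. Use one threshold throughout, leave out ordinary vessel walls, and report the thickness at each tip.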